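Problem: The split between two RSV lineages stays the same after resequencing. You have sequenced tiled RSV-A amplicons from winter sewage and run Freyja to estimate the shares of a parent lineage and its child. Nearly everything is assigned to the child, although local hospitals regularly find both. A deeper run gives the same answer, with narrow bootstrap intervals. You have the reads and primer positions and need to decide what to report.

Suspect reference mismatch. Freyja gives each lineage one barcode, but circulating parent genomes carry extra mutations, sometimes shared with the child, which then receives their abundance. Deeper sequencing and bootstrapping reuse those barcodes, so neither exposes the bias.

Run WEPP with your reads, primer positions, reference genome and a complete, lineage-labeled RSV-A mutation-annotated tree covering that winter. It selects individual genomes (haplotypes) from the tree and fits their proportions. Only then sum by lineage. If indistinguishable haplotypes span both lineages, report their combined share. Expect less improvement if the tree represents local viruses poorly.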